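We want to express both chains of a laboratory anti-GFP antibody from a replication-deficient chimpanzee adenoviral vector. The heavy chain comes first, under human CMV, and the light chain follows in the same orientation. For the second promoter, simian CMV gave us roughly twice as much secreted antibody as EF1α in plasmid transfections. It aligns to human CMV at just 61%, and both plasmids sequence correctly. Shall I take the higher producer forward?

Take the EF1α version forward and accept the lower yield. A 61% match does not make the CMV promoters safe together, probably because short conserved stretches are enough for recombination. Three rounds of amplification could leave you with virus that mostly encodes light chain alone, which transfecting plasmid would never reveal. Use distinct polyadenylation signals, rescue the vector, and compare restriction digests of the final purified stock and its plasmid, watching for a faint heavy-chain fragment or extra bands. That check matters because neither pairing has been widely tested.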